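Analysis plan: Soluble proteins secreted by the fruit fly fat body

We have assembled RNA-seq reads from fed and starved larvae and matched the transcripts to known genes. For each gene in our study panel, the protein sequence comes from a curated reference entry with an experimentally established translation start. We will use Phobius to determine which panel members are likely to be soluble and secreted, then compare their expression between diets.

The natural first choice is to run Phobius once and retain proteins with a signal peptide and no transmembrane helix. That choice suits this panel.

It becomes unreliable when protein boundaries are inferred from transcripts by a tool such as TransDecoder. An overly early start can then bury a signal peptide, which is reported as an N-terminal helix. Such sequences need trimming to the nearest methionine upstream of the helix, followed by a second prediction. Our assembly serves only to identify expressed genes, however. The proteins being classified have experimentally established starts, so this source of error is absent.

We will therefore submit the reference sequences unaltered. Proteins with a signal peptide and no helix will form the candidate soluble secretome, and those with an early helix alone will be classed as predicted membrane proteins. We will record each accession and its classification before comparing candidate expression in fed and starved larvae. The report will describe secretion as predicted and state that proteins leaving the cell without a signal peptide fall outside the analysis.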